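Does a process stop because the protocol says so?

To time protein transport in trypanosome parasites, workers supply radioactive amino acids, then dilute them to end labelling. In some lines labelling carries on, possibly from an internal store, masking early loss and making transport seem slow.

Plant cells given an inducible gene for making the hormone auxin can express enough without inducer to boost tissue growth. Used as the negative control, they conceal the gene's benefit. Both methods rest on a zero that nobody measured.

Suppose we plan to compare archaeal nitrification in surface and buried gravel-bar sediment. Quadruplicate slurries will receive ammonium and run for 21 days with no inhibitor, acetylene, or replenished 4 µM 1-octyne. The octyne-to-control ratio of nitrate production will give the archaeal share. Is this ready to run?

Like dilution or withholding inducer, octyne is being trusted to silence something, here the bacteria. In sediment they can retain a tenth to over half of their activity, for reasons still untested. This inflates the archaeal share and can fake a depth trend, even with tight replicates and complete acetylene inhibition. Amend the plan first.

1. Add no-ammonium bottles and, ideally, further octyne doses.
2. Quantify bacterial and archaeal amoA genes at the start and end of every treatment.
3. Read bacterial growth alongside nitrate production under octyne as incomplete inhibition.
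4. Where it occurs, model all treatments jointly, estimating each sediment's remaining bacterial activity before partitioning.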